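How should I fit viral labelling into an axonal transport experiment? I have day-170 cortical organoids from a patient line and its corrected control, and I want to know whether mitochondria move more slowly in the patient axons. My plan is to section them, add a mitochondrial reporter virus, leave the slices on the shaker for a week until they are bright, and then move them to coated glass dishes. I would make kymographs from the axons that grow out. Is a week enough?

Going ahead with that plan could give you empty dishes, which you might wrongly blame on the coating or the virus. The likely cause would be the week on the shaker, since slices can lose their ability to adhere after only a few days afloat.

Reverse the order. Add virus to the whole organoids 48 hours before sectioning, which labels cells near the rim. Then cut 200–250 µm slices, give them 1–3 hours in the incubator, and put them on the coated glass that same day. Treat both lines identically.

At this age you will probably find dead centres. Don't slice your next batch early to avoid them. They generally fall out, and a ring with a healthy edge is worth plating.

Feed gently after two days and book the microscope for about day five. Check reporter expression then, and stain afterwards to confirm that you tracked axons, as astrocytes send out processes too.

Support for this timing is only observational. If you want a longer wait, try it on spare slices alongside fresh ones from the same batch.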